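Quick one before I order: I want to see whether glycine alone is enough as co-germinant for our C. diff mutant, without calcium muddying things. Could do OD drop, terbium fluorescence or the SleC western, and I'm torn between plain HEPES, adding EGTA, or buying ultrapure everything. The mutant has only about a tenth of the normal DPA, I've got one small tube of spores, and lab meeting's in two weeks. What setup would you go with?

I'd use OD drop in plain HEPES, and skip ultrapure reagents and Chelex. C. difficile germination appears to need low-micromolar calcium, far below co-germinant levels, so stripping it out could make glycine look insufficient. Terbium would give little signal with your mutant and can itself promote germination.

- Use 50 mM HEPES and 100 mM NaCl at pH 7.5, with 10 mM taurocholate and 50 mM glycine.
- Compare taurocholate alone, plus glycine, and plus glycine and 1 mM CaCl2.
- If spores allow, titrate EGTA from 0 to 50 µM in separate glycine wells. At the lowest blocking dose, often near 5 µM, test equimolar CaCl2 with and without EGTA.
- Wash the spores in plain buffer and run duplicate 50 µL reactions in a half-area plate, starting near OD600 0.5. Read every two minutes for two hours at 37 °C.

Pilot with wild type this week, then run it alongside the mutant, saving half your tube for a repeat.

Low-DPA spores give a smaller OD drop, so check endpoints by phase contrast and freeze the remainder. If the curves are ambiguous, blot those samples for SleC cleavage.

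If glycine works, report that it suffices with "no added calcium," since the reagents and your mutant still supply a little. An EGTA block doesn't overturn that. If matched calcium at least partly relieves the block but doesn't stimulate without EGTA, that supports a separate trace requirement.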